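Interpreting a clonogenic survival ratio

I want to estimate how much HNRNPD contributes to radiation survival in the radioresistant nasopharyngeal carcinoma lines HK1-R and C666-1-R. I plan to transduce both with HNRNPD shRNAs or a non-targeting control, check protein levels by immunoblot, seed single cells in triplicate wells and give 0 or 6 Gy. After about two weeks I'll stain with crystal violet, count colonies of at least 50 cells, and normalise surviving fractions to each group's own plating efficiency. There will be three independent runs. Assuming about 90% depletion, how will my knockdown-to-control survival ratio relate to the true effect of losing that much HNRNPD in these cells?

I'll start with what the ratio measures. Each group's colony yield at 6 Gy is divided by its own yield at 0 Gy, so any general loss of colony-forming ability from knockdown or transduction largely cancels. What remains is the change in survival after irradiation, which is the quantity you want.

Could the hairpins produce that change through other genes? They can repress unintended transcripts through their seed sequences, and neither a non-targeting control nor an HNRNPD immunoblot would reveal it. To distort this ratio substantially, though, the unintended effect must alter radiation response specifically, beyond any effect on baseline growth. That is possible for one hairpin, but much less likely to occur in the same direction and at a similar size with distinct sequences. Since you are using more than one shRNA, I would keep their results separate and look for agreement. Disagreement at similar depletion would be the reason to add a rescue with resistant cDNA.

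I also wonder whether slower growth could leave surviving knockdown colonies below 50 cells at two weeks, exaggerating sensitisation. That would require many irradiated colonies to be just short of the threshold. Reaching 50 cells takes only about six doublings, and a serious growth defect should already be visible as small colonies in the unirradiated wells. Nothing described suggests that it would dominate.

I expect your ratio to be a reasonable estimate of the true effect of about 90% depletion, with no large built-in bias in either direction. For example, surviving fractions of 0.10 with knockdown and 0.20 with control give 0.5, meaning that this much HNRNPD loss roughly halves clonogenic survival at 6 Gy. That estimate applies to each line at that dose, and complete knockout could have a larger effect.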